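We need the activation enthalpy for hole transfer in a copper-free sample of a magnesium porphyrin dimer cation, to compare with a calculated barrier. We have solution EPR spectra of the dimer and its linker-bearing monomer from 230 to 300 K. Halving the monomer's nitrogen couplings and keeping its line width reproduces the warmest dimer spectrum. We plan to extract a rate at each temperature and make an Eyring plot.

The unchanged width is the clue. Unresolved protons contribute variance Σa²/4. Fast hopping doubles their number and halves each coupling a, halving that variance. Finite hopping at rate k adds broadening Δω²/(8k), where Δω is the sites' angular frequency difference. These effects can cancel, so your match establishes neither negligible protons nor fast exchange, and nitrogen-only rates could distort the barrier.

Measure proton couplings by ENDOR and exchange them alongside nitrogen. Refit the monomer's residual width at each temperature with protons included, fix it, then fit k. Evidence is limited, so compare barriers with and without protons.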